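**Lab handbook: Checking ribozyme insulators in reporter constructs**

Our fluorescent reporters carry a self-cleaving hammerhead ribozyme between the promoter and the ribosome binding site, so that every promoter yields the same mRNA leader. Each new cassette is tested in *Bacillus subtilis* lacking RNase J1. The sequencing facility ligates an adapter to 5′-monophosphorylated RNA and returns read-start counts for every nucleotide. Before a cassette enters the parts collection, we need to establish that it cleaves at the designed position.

1. **Look for the signal 2 nt downstream of the designed cut.** Number the first nucleotide after the cut +1, and inspect +3. Self-cleavage leaves a 5′-hydroxyl, which cannot be ligated. In this host, an unidentified activity can remove two nucleotides from such ends, leaving a ligatable monophosphate. A good cassette may therefore look inactive at +1 or appear to cut at +3. This shift is known for the glmS ribozyme and many EndoA sites. Extending it to hammerheads is an inference, so complete the checks below.

2. **Call peaks against local background.** Divide each count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Begin by requiring a ratio above 7.5 and more than 10 reads per million coding-sequence reads, to exclude weak signals.

3. **Examine neighbors before merging.** Trimming can repeat, so several peaks need not mean sloppy cleavage.

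4. **Find the original 5′ end.** Use end-enriched sequencing with cDNA circularization, which works regardless of phosphorylation. A kinase-treated library should also reveal +1.

5. **Find the upstream fragment's 3′ end.** Use a strain lacking the four known 3′ exonucleases to preserve it. Dephosphorylate first, because its cyclic phosphate blocks ligation.

6. **Compare coordinates.** Abutting ends that both ligate directly support an untrimmed cut. Ends that abut only with the chemistry-independent method, plus a monophosphate peak at +3, suggest a trimmed hydroxyl. The 3′ end should stay fixed even if 5′ offsets vary with sequence context.

7. **Test an inactive ribozyme.** Both original and shifted ends should vanish after normalization to local RNA abundance, tying both to self-cleavage.

Accept the cassette if the original ends meet at the designed bond. Do not convert peak height into cleavage efficiency, because the fraction trimmed is unknown. Recheck the offset in wild-type cells or another species.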